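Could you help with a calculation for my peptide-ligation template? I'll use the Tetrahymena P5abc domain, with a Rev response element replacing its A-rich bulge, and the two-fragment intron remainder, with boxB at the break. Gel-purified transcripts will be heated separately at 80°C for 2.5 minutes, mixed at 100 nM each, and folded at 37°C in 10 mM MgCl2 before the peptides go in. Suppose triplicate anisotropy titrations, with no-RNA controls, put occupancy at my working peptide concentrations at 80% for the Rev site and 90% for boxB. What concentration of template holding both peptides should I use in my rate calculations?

We are tempted to multiply 100 nM by 0.8 and 0.9 to get 72 nM, but that assumes every RNA joins a complete template.

What does anisotropy respond to? It reports slower tumbling when a peptide binds RNA. Rev peptide can bind the isolated P5abc construct, and the boxB peptide can bind its hairpin without P5abc present. With no docking at all, we could still see 80% and 90% occupancy and clean no-RNA controls.

Here we have a specific reason to doubt docking. The A-rich bulge organises P5abc's magnesium-binding core and contacts helix P4 in the remainder, and we have replaced it. Other loop contacts survive, but affinity probably falls sharply, and splitting the remainder adds another assembly requirement. At 100 nM each, 90% docking needs a dissociation constant near 1 nM. At 100 nM we would get only 38%, and at 1 µM about 8%.

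So we cannot assign a concentration from these titrations, and it is probably well below 72 nM. We should measure the three-RNA complex by native gel or FRET under working conditions, then multiply its concentration by 0.72, assuming independent binding. If assembly is poor, we should restore the bulge and move the Rev element.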